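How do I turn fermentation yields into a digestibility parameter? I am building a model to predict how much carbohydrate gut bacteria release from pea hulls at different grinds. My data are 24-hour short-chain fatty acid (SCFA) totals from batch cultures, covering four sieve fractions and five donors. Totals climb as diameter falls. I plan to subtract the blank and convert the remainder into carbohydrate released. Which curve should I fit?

Hold off on the curve, because your conversion assigns every size-related gain to carbohydrate release. Gut communities can make modestly more SCFA around particles they cannot digest, and the gain is larger for finer particles. Your parameter would absorb that effect and could exaggerate how much grinding improves access.

Measure it first, as it has not appeared consistently across labs. Incubate your five communities with washed inert beads matching the four fractions, using several amounts between 0 and 500 mg per 2 mL. All tubes in a series need the same soluble carbon, since beads in starved cultures would give false reassurance. Include a 5% glucose series, as even that much sugar need not erase the effect by 24 hours, and another tuned to your hulls' yield.

Estimate the response with SCFA ~ bead size + bead mass + (1 | donor). Read it at surface areas resembling your hulls', where sphere area is 6 × mass / (density × diameter). Beads imitate hulls imperfectly, so fit your curve with and without this adjustment and report both.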